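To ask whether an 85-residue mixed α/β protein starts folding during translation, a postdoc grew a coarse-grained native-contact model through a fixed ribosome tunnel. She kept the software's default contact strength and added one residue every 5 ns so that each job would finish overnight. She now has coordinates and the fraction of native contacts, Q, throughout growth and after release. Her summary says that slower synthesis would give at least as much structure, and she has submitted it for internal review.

The claim about slower synthesis is unsafe. A growing chain must diffuse toward the exit to accommodate new residues. If they come too quickly, they appear to pack together and create contacts that slower growth would never produce. Her Q could be an overestimate, whether or not the protein folds before release. I recommend the following work, of which the fourth step matters most.

1. Replace the default contact strength with one that reproduces the experimental folding free energy. An overstabilized chain can lodge in the tunnel partly folded.

2. Obtain an initial interval by multiplying the real time per residue by the ratio of simulated to experimental refolding time. Such models can fold around 100,000 times faster than real proteins, but she should determine her own ratio.

3. Measure how long the calibrated chains take to leave after release. This roughly indicates the transport time, and intervals much shorter deserve suspicion.

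4. Simulate the chosen interval alongside one ten times as long, with about 30 to 50 independent trajectories for each. Compare average Q at every length, calculating uncertainties across trajectories. Keep the shortest interval that agrees with the slower curve. To retain 5 ns, she must show that it matches 50 ns, and any future acceleration needs its own comparison.

5. Slow down if the faster curve is higher. To examine the cause, look for more residues inside the tunnel at the same length, loss of the additional contacts during a pause, and loss of the difference when the ribosome is deleted.

6. Test for missing structure too. Temporarily strengthen the contacts to make partly folded conformations in the tunnel, then return to the calibrated value. If they melt promptly, low Q reflects instability rather than a shortage of time.

The evidence for crowding is narrow and indirect, and the threshold probably shifts with friction and tunnel geometry. She should draw no conclusion from it about crowding in living cells.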